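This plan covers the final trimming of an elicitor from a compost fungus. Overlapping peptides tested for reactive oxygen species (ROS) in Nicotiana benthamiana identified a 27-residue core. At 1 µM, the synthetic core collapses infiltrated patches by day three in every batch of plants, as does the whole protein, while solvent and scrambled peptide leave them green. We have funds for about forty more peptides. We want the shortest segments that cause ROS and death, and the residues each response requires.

We will map both responses with synthetic peptides. Carrier fusions become necessary when a free core triggers ROS but fails to kill, because the failure may reflect its format instead of its sequence. Our free core already kills reliably at the working dose, so ordinary peptide truncation is suitable.

1. We will order stepwise deletions from each end, starting with coarse steps and using single residues near the boundaries. Terminal chemistry will match the existing core, and each peptide's mass and purity will be checked.

2. We will measure ROS in a luminol leaf-disc assay at 1 µM and repeat negatives at 10 µM. Dilution series will provide half-maximal concentrations for the active peptides.

3. We will titrate the core and whole protein for death from roughly 1 nM to 1.5 µM. Truncations will then be compared at equal molarity, well above the core's half-maximal concentration, so that a marginal dose does not set the boundary.

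4. Every leaf will carry the 27-residue core and a solvent control, with positions rotated between leaves. Collapse will be scored on days two to five in three independent experiments.

5. A truncation will be recorded as nonlethal in this format and at this dose when it repeatedly resembles solvent while the core kills. We will combine the largest tolerated deletions from both ends in one peptide and confirm that it still kills.

6. We will test single alanine substitutions in both assays. A shared set of essential residues would support one epitope. Inactivating substitutions will then be introduced into the full-length protein to check that both responses disappear.

The report will give separate minima for ROS and death, since their boundaries need not coincide. Each will be described as a free-peptide minimum at the stated concentration.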